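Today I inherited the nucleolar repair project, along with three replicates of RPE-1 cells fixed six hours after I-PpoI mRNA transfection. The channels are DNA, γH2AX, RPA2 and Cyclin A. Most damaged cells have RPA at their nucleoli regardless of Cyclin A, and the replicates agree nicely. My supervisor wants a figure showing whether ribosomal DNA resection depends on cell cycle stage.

I cannot answer that from six hours alone. G1 cells start collecting nucleolar RPA at around four hours, so they may already have caught up with S/G2. All three replicates share that timing, which makes their agreement no protection.

What I need most is a two-hour sample, when most nucleoli should already have caps. I will place it in a series of 0, 1, 2, 4 and 6 hours, with catalytically dead enzyme to set my cutoff.

First I must see comparable early γH2AX in both Cyclin A groups, or blank G1 cells might just be uncut. Then I will count internal and peripheral nucleolar foci and graph the RPA-positive share of damaged cells for each group. CtIP knockdown and phospho-Ser4/Ser8 RPA2 staining will test whether I am measuring resection.

If S/G2 leads and G1 catches up, my legend will say that prompt resection is stage dependent and describe the late G1 signal separately. I can suggest persistent breaks from recutting, but naturally slow G1 resection would give the same graph.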